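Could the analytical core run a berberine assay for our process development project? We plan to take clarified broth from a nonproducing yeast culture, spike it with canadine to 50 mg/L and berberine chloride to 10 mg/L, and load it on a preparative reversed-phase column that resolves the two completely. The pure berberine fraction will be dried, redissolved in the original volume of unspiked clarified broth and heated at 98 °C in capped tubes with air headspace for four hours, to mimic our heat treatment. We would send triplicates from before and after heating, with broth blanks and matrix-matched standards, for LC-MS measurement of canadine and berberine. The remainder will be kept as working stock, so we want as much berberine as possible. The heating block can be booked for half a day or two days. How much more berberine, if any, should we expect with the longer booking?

Canadine can oxidize to berberine, and hot broth under air could plausibly drive that reaction. With 50 mg/L of canadine beside 10 mg/L of berberine, even partial conversion would be a substantial gain. But when I follow the sample through your steps, the canadine never reaches the heating block. The column resolves the two completely, and you carry forward only the pure berberine fraction.

That leaves me wondering whether anything puts a precursor back. The broth used for redissolving brings sugars, metals and other metabolites, some of which could promote oxidation. However, it is unspiked and comes from a nonproducing culture, so it should contain neither canadine nor a related alkaloid to oxidize. The headspace supplies oxygen, which cannot build the berberine skeleton. Any canadine that oxidized before separation could add to the collected berberine, but that would already be present in your unheated samples.

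I can see ways for the measured concentration to rise without any more being made. Imperfect caps could let water escape at 98 °C, particularly over two days. Heating also browns broth and may change how strongly it suppresses ionization, so standards in unheated broth might not match the heated samples perfectly. I would suspect those effects first if a small increase appeared. Canadine carryover is excluded by the separation you describe, and your measurements before heating would reveal it anyway, just as the blanks would reveal berberine in the broth.

I therefore expect no additional berberine from the longer booking, and I am very sure of that given a pure fraction. You should have roughly 10 mg/L, expressed as the chloride, less whatever is lost in purification and redissolving. Berberine is fairly robust, so I expect little change over four hours, while two days would give it more opportunity to degrade or bind to precipitating broth material, at the expense of your working stock.

The LC-MS assay is suitable as you have planned it. Book the half day, heat for four hours and send the samples over.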